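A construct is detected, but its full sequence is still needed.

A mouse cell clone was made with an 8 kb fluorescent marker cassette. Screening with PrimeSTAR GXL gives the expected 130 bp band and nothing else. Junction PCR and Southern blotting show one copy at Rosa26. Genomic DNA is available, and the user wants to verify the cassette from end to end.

Use ordinary long-range PCR from the genomic flanks. Hidden primer sites become a problem when amplifying an entire circle, because the primers must sit within the sequence of interest. On small circles, GXL solves this by making a full-circle product from a close inward pair, alongside the short one. This cassette is a single integrated copy, so that product cannot form, and the lone screening band is normal. Primers placed outside the cassette conceal none of it. Amplify across the insertion, purify the product of the expected size and sequence it.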